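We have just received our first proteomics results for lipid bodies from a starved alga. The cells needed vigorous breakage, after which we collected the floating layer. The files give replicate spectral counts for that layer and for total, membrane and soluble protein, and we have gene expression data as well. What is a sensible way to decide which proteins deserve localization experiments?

Let the amount of each protein in the floating layer lead your decision. Among proteins found in all its replicates with two peptides or more, divide counts by length, express each quotient as a share of the sample total, and average.

Anything in the top tenth qualifies without further evidence. Exclusive detection, lipid-related homology, enrichment beyond tenfold over any control, or induction beyond fivefold can also qualify a protein. Once clear contaminants are removed, though, test mostly in abundance order. Use enrichment across all controls to break near ties, and include a few abundant proteins that have none. Weak induction or the lack of a predicted anchor is no reason for demotion.

The usual enrichment filter can lose real coat proteins, since their share of a crude layer may be no greater than their share of any control. For the same reason, your marker's ratio is no basis for a cutoff or for starting over. Look for an abundant marker and intact stained droplets.

Experience with this approach is limited, so check each fusion against a neutral lipid stain. Expect a minority to succeed.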